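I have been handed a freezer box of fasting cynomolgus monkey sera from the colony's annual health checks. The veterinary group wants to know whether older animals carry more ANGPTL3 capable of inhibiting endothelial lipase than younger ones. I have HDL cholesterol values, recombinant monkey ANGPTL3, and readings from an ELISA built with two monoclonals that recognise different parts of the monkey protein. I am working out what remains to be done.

Above all, I need to remeasure with a single N-terminal monoclonal, biotinylating one portion for capture and labelling another for detection. A captured monomer has no second copy of the epitope, so only oligomers will register. Inhibition needs trimers, and although recombinant standards are mostly trimeric, human serum seems to hold mainly inactive monomer. If monkeys are similar, my current readings overstate the active pool more than twofold.

I cannot assume they are similar, so I will run pooled monkey serum over Superdex 200 and look for an early trimer peak and a larger, later peak seen only by the total assay. A wild-type spike should lift the first, and a trimerisation-defective mutant only the second. I will confirm the monomer by immunoprecipitation and blue native PAGE, since elution position can deceive. I must also check the calibrator's trimer content and test ANGPTL3/8 for cross-reactivity.

Then I can compare trimer concentrations by age, reporting totals, trimer-to-total ratios and ANGPTL3/8 too. I will not translate any of these into percentage inhibition.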